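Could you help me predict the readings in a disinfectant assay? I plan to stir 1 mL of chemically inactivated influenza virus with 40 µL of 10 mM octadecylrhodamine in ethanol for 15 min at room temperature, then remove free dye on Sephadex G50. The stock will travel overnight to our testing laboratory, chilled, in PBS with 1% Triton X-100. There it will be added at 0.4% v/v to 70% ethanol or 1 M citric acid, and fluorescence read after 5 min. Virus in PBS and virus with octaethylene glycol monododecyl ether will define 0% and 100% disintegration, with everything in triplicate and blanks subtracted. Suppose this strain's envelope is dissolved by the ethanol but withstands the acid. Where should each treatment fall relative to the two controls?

Octadecylrhodamine reports how closely its molecules are packed. It is quenched while crowded in an envelope and brightens when anything disperses it, so the assay requires envelopes that are still intact when treatment begins.

The shipping buffer removes that starting condition. Triton X-100 at 1% is roughly 16 mM, about seventy times its critical micelle concentration and at least a fortyfold excess over the dye. Overnight, even chilled, it will disrupt the envelopes and disperse the dye into micelles. Dilution into the assay lowers Triton to 0.004%, but cannot rebuild virions. Some dye and lipid may reaggregate, leaving a residual detergent response unrelated to viral integrity.

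Even a completely ineffective disinfectant would therefore be read on virus that had already disintegrated. Differences between samples would mainly reflect how solvent and acidity affect the dye's brightness and aggregation.

Both treatments and the PBS control should thus read broadly near the detergent control, apart from those solvent effects, and the calculated percentages will be erratic or meaningless. The expected pattern, ethanol near 100% and acid near 0%, requires stock shipped in detergent-free PBS. That stock should be checked on arrival for strong brightening with detergent, and lysed virus should be read in each medium to correct for solvent effects.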